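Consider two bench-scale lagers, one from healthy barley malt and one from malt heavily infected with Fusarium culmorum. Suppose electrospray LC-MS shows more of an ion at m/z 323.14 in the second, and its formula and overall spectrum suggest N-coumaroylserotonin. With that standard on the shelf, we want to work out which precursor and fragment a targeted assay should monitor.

Precursor mass reflects formula, so isomers share it. Cleaving the amide bond gives an acyl ion: m/z 147.04 for coumaroyl, or 131.05 for cinnamoyl, one oxygen lighter. The standard gives 147.04, but the feature in such lager gives 131.05 and elutes elsewhere. It is therefore another compound, which 323.1 → 147.04 could miss. It follows that we should record MS/MS of spiked and unspiked extract and compare retention and acyl ion before naming anything. Given that mismatch, 323.1 → 131.05 is the first candidate. Fragmentation alone cannot guarantee sensitivity or selectivity, so we test it on both lagers before adopting it.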